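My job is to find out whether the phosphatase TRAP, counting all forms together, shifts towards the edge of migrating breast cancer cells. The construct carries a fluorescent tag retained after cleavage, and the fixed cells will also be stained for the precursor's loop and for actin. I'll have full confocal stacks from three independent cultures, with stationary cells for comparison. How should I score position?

I might worry about vesicles lying outside the focal plane, but full stacks take care of that.

One of my labels depends on access to a single site, and anything covering a site makes its owner seem absent. TRAP vesicles can lack loop staining even in cells with no detectable cleaved form, probably because the loop is concealed. If I were naming isoforms by subtraction, I could mistake precursor for product.

But that mistake only moves protein between two categories that I'm adding together. A vesicle belongs in my measurement whether its loops are exposed, hidden or cut out, and the tag needs no antibody to reach it. Masking may well occur without changing my answer.

I'll outline cells using actin, find vesicles in the tag channel, and measure their distances to the edge relative to cell size. Then I'll compare culture means and report the position of total tagged TRAP.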